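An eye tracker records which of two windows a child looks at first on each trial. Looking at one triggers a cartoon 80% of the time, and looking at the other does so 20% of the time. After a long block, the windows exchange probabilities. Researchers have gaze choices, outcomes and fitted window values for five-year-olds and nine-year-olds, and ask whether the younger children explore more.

Question 1. The usual approach counts looks to the lower-valued window as exploration. Why is that flawed here?

Answer. Following the exchange, the lower-valued window is generally the one the child is used to looking at. A stronger gaze habit therefore increases the count even if exploration is unchanged. Keeping only late trials, or those after the values cross, fails because the habit may survive dozens of trials beyond relearning. Separate learning rates for good and bad surprises also leave the confound in place.

Question 2. Which descriptive measures are more informative?

Answer. Identify each child's old favourite from the first block and take the values, Q, preceding each look. In the second block, find the share of looks to old among trials with Q(old) < Q(new), and to new among trials with Q(new) < Q(old). State both trial counts. The first share includes habit. The second goes against it, but is sparse and can reflect quick relearning.

Then measure lower-value looks during the first block's plateau, where habit and value coincide. Broadly greater randomness predicts an increase in both blocks. A surplus limited to the old window in the second, particularly in streaks without cartoons, suggests habit or slow relearning.

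Question 3. How can the explanations be modelled, and when should the result be trusted?

Answer. Give each window a trace that begins at zero and updates as H ← H + η(c − H), with c equal to 1 when chosen and 0 otherwise. Fit the entire session using P(old) = logistic(βΔQ + κΔH), subtracting new from old. Estimate η, since remembering only the last look misses slow habits. Cross-validate hierarchical models letting age affect β (lower is more random), κ (higher is more habitual) or learning rates.

This is not an established correction. Simulate age groups differing solely in habit, then solely in randomness, on the actual schedule, and repeat the whole analysis. Unless it separates them, report a "lower-value choice rate" with both interpretations.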